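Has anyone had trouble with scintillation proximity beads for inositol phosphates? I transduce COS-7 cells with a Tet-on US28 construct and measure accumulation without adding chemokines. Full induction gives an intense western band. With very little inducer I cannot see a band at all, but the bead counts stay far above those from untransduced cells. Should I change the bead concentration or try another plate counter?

Your untransduced cells read low with the same beads, which points toward real US28 activity. This receptor can show a large apparent reserve without ligand. A tenth of the protein may give around half the response, and amounts invisible on a western can still signal strongly.

Keep your equipment and titrate the inducer. Normalize counts to incorporated label, subtract the untransduced value, and plot against protein quantified with lysate dilutions, since the relationship varies between systems. A coupling-defective US28 control should fall to background if the counts reflect receptor signaling.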